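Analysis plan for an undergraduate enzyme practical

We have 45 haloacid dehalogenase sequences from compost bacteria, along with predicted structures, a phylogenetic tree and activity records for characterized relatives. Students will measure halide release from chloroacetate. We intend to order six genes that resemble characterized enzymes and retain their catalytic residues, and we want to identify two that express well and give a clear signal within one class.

Selection will proceed by homology and active-site conservation. Those criteria become unreliable when the aim is to distinguish defluorinators from relatives that only dechlorinate. That distinction depends partly on the C-terminus and other residues outside the active site, and neither clades nor simulated pocket compactness resolve it. A classifier trained on full-length sequences would then be worth trying. Our substrate is chloroacetate, however, and both kinds of enzyme can dechlorinate it, so we have no need to tell them apart.

We will align the candidates with characterized chloroacetate-active enzymes and exclude truncated sequences and those missing catalytic residues. From the remainder, we will choose six close homologs of the active references, avoiding near-identical picks.

Each protein will be checked for soluble expression and assayed in triplicate for chloride release in a low-chloride buffer. Runs will include a known active enzyme, a no-enzyme blank and standards prepared in the same buffer. We will calculate blank-corrected initial rates per milligram of protein and adopt the two enzymes that best combine good yield with a reproducible signal during the class period.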